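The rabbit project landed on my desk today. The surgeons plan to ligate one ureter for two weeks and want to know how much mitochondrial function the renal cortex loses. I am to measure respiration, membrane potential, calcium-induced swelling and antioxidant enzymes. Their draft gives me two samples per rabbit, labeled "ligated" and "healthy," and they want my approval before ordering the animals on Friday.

I can't take the label "healthy" on trust. That kidney will filter more and receive the same blood-borne signals as its injured partner. In mice, its mitochondria can be substantially impaired by two weeks. That evidence is narrow and may not carry over to rabbits, so I have to check.

The draft would give me this quantity:

Ligated − opposite = (ligated − sham) − (opposite − sham).

Any shared loss cancels, however many rabbits we use. A compensatory enzyme increase on the opposite side could also masquerade as a loss on the ligated side. My main request, then, is to add time-matched, sham-operated rabbits to the order.

I'll process all three kidney groups together at equal protein concentration and estimate all three contrasts with confidence intervals, pairing kidneys from one rabbit. I'll decide beforehand what difference matters, and call the opposite kidney normal only if its interval against sham excludes that much.

Each endpoint needs its own verdict. I'll run pyruvate plus malate as well as succinate plus rotenone, since normal pyruvate respiration and membrane potential can coexist with poor succinate respiration.

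For swelling, I'll report absolute absorbance at 520 nm beside the calcium response, (initial − final)/initial. The fraction hides the starting point, and already swollen mitochondria may barely respond. Low absorbance could also reflect preparation purity, so I'll use EGTA and cyclosporin A controls to test for permeability transition, bearing in mind that buffer can contain stray calcium. I'll compare mitochondrial recovery too, though matching yields won't prove health. None of this will demonstrate swelling in the living rabbit.

If the shams are refused, I can report only differences between sides. A null result would leave no effect and a bilateral effect equally compatible with the design, and separating them would take a new cohort with concurrent shams.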